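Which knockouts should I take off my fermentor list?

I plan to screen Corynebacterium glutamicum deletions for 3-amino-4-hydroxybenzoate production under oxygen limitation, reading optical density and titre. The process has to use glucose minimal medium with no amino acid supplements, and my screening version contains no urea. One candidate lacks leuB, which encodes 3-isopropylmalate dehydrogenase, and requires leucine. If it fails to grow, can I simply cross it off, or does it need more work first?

A hasty cull on optical density would get a lactate dehydrogenase deletion wrong, if you had one. Under oxygen limitation, a Δldh strain making your product grows poorly in urea-free CGXII while reaching a higher titre than its parent. Urea improves its growth, for reasons nobody has established. That kind of strain deserves a comparison with its parent, with and without urea, before any verdict.

Your candidate is different because it requires leucine and your process supplies none. Without LeuB, the cells cannot complete leucine synthesis, so their failure to grow really is a cost of the deletion. Urea breaks down to ammonia and carbon dioxide, and neither replaces the missing reaction. Adding leucine would address the requirement, but your process rules that out. Changing the oxygen supply would not remove it either.

There is no reason to spend vessels on a urea comparison for this strain. Record it as an auxotroph that is incompatible with the production medium, and cross it off.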